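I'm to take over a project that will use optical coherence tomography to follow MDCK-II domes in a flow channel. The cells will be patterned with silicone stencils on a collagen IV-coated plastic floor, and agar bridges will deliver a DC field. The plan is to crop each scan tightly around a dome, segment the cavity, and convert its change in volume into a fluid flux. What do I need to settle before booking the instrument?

The conversion to flux is the first thing to change. In a DC field these domes deflate as the sheet around them travels toward the cathode. A smaller cavity could mean outward transport, a leak or a collapse, and measuring it by tomography won't separate those. When PI3K inhibition stalls the sheet, domes in nearly still regions inflate. I should work under that condition, and I need to see the sheet, so the tight crop goes too.

1. I'll peel off the stencils before dosing, since silicone can soak up the drug.
2. I'll give 25 µM LY294002 for 60 minutes at 37 °C and keep 25 µM in the perfusate. Doubling it for good measure would be a mistake, as 50 µM sends the sheet the other way.
3. I'll prepare matching channels with drug and no field. Drug-free channels, with and without the field, will complete the picture.
4. I'll begin with settings borrowed from cysts: an hour of baseline, four hours at 7.5 V/cm, and three hours of recovery.
5. Every ten minutes I'll take a volume scan and a transmitted-light image wide enough to track the neighboring cells.
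6. I'll use those tracks to list the domes with nearly stationary surroundings, and freeze the list before opening any volume curves.
7. I'll divide each volume by its own baseline and compare the listed domes with the drug-only ones at matching times.

Inflation beyond the drug-only channels counts as field-driven, while equal inflation does not. If the sheet keeps moving I'll adjust the dose, and if stationary domes shrink I'll test for leaks.

I won't write that migration causes the deflation, since the drug could be changing the domes by another route. The output column will be "volume response under PI3K inhibition", and I'll book eight hours of scanning per run.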